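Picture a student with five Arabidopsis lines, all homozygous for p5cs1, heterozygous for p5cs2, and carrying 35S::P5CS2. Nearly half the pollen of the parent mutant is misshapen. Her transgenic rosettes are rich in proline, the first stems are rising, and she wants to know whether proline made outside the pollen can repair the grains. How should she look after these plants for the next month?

You probably want to spare them any stress, since salt can hurt pollen. But she should give them 100 millimolar sodium chloride, 5.84 grams per liter, twice a week from the start of flowering until she finishes.

Why? Those rosettes promise nothing about flowers. Around flowering, 35S-driven P5CS can shut down, and proline sinks to the mutant level. On plain water she could announce that extra proline fails without ever having supplied any. If she throws out the quiet lines, her bench may be empty. Mild salt can bring floral proline back without evidently worsening the pollen.

That rests on one group's experience, and nobody has established the mechanism, so she checks. She grows wild type, mutant and transgenics under both waterings and assays at least three inflorescence samples from each. Salted transgenics must approach unstressed wild type and clearly beat salted mutants, because salt affects native proline synthesis too. If wild-type pollen suffers, she lowers the dose.

Then she scores flowers formed during treatment and crosses onto wild type to measure transmission. Before generalizing to all surrounding tissues, she also needs a tapetum driver.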